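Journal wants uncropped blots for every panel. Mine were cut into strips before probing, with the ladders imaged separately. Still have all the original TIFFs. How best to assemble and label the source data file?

Strips are generally acceptable, since "uncropped" means the whole of each piece of membrane as you imaged it. Unless the journal specifies otherwise, I'd make one PDF with a page per figure panel, in manuscript order, using Illustrator or Inkscape and copies of the TIFFs.

Title each page to match the paper, such as "Source data for Figure 2B". Show every strip with its edges visible, at the exposure used in the figure. Stack strips from the same membrane in molecular weight order with clear gaps, and label different membranes separately. Give the antibody and expected size, identify all lanes, including those left out of the paper, and draw a thin box around the published region. Indicate which loading control belongs to which membrane.

Put each ladder image beside its strip at the same scale, labelled in kDa and marked as a separate acquisition. If the membrane didn't move between captures, you can transfer the marker positions directly, allowing for any difference in binning. Otherwise, align by the strip edges and call the positions approximate. Keep any brightness adjustments linear and uniform, leave the background visible and export without downsampling.

Add a note along these lines, adjusted to fit: "Membranes were cut before antibody incubation. The full imaged area of each strip is shown. Molecular weight markers were imaged separately and are displayed alongside. Boxes indicate the regions used in the figures." Repeat the first sentence in the methods and tell the editor, mentioning any strips whose edges weren't captured. Keep the untouched TIFFs ready to upload, with names like Fig2B_actin_raw.tif and Fig2B_actin_ladder.tif. Raw 16-bit files can look black in ordinary viewers, so include a line suggesting Fiji.

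Before submitting, have a colleague match every published panel to its box, checking orientation and lane order. This is when flipped images, unmarked splices and duplicated loading controls turn up, and they are much easier to correct with the editor now.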